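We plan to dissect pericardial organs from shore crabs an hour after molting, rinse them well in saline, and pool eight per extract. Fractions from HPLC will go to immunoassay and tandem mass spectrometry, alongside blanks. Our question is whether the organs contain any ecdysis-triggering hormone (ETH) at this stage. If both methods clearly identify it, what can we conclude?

Best answer: You are recovering a delicate structure and speaking for all of it, which is risky when the richest parts come away most easily. Bacteria on roots are undercounted this way, because rinsing removes their thickest clumps.

You may well lose ETH. It is concentrated in bars that tear off readily around the molt, enough to mimic about 95% depletion. An evenly spread peptide such as crustacean cardioactive peptide won't flag this, since it doesn't share that restricted location.

But such losses mislead only when a conclusion rests on quantity or absence, and yours rests on presence. Leaving tissue behind cannot put ETH into the tube. Dissect and pool as planned, and if the hormone is identified with clean blanks, report that the organs still contain ETH an hour after molting.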